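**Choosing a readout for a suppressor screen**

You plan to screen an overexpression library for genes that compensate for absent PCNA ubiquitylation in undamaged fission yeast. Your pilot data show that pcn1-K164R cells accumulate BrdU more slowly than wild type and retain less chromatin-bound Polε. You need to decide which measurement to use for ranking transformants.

**Diagnosis.** Either readout would probably select genes that prop up a defective clamp. Cells lacking the ubiquitin ligase Rad18 replicate at nearly normal bulk rates, and Polε binding survives loss of Rad18 or the SUMO ligase Pli1. Both pilot defects therefore probably reflect the amino acid change.

**Remedy.**

1. Repeat the pilot with rad18Δ, pli1Δ and rad18Δ K164R included. Not every laboratory sees the same pattern, so check before ordering the library.
2. Keep only readouts affected in both rad18Δ and K164R, and no further in the double mutant.
3. Screen in rad18Δ. Its enhancement of a Polδ mutant's temperature sensitivity offers a growth selection. Retest hits in the Polδ mutant alone to identify general polymerase suppressors.
4. Ask whether the remaining hits restore late-S PCNA on chromatin and reduce single-stranded gaps.
5. Test rescue of late-replicating regions by BrdU sequencing. Multiply each bin's enrichment over input by the fraction of bulk replication completed, and divide by its fully replicated enrichment. Compare fitted values at 25%, 50% and 75% completion, since bulk curves can miss this delay.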